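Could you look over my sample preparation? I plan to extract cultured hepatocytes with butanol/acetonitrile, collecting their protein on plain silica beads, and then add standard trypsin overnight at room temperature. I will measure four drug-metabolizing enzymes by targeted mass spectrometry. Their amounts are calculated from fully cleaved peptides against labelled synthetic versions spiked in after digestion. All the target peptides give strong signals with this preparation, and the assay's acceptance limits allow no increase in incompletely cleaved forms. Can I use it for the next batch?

Yes, keep your overnight digest.

With cultured cells prepared on silica beads in this way, I would normally recommend the rapid protocol with heat-stable trypsin at 60 °C. When the goal is to discover as many proteins as possible, it finds about a quarter more than room-temperature overnight digestion, and its higher rate of missed cleavages is a secondary matter.

Your acceptance limits decide this case differently. You calculate amounts from fully cleaved peptides, and any target left inside a longer fragment goes uncounted. A standard added after digestion cannot correct for that loss. The rapid protocol leaves more missed cleavages, which is exactly what your assay cannot tolerate. Its extra identifications would also do nothing for four enzymes that you already detect well. That holds whatever the reason for the difference in depth.

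Extract the cells and digest with standard trypsin overnight at room temperature, keeping conditions identical across the batch. Then spike in the labelled peptides, apply your usual acceptance checks, and quantify as planned.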